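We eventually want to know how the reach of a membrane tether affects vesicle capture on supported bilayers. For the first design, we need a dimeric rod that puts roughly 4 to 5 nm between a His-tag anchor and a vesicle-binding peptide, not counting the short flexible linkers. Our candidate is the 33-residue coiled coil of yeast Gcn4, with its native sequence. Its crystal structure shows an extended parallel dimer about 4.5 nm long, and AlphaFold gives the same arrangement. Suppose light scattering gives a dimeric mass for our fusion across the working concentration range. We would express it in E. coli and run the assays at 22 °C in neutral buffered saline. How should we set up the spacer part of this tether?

A coiled coil rises about 0.15 nm per residue, so 33 residues give just under 5 nm, or slightly less if the ends fray. That agrees with the 4.5 nm crystal structure and falls within your target. AlphaFold adds little independent evidence for such a familiar fold, but we hardly need it.

Now consider which end goes where. In a parallel dimer, both amino termini lie at one end and both carboxyl termini at the other. Putting the His tag before the coil and the binding peptide after it therefore separates them by the full rod. Each tether will carry two anchors and two peptides, which should steady attachment and may strengthen capture.

Could the rod come apart? Short zippers do dissociate when sufficiently dilute, but your fusion is dimeric across the working range, and confinement on a bilayer should favour association further. The same measurement argues against higher oligomers. Changes to the core can turn Gcn4 into trimers or tetramers, but you are keeping the native residues, including the buried asparagine that favours the dimer. Neutral saline at 22 °C gives little reason to fear melting, so I see no need for a disulfide or a redesigned core.

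You might also worry that a piece of a transcription factor would stick to acidic lipids. However, the strongly basic DNA-binding region lies outside this zipper. Nor does folding require any modification that E. coli cannot supply.

What remains is geometry. Flexible linkers allow the rod to tilt, so its length sets the separation between the linkers without fixing the peptide's height above the membrane. That will matter when you interpret reach, but it satisfies the specification you have now.

Use the native 33-residue zipper unchanged, with an amino-terminal His tag, a short glycine and serine linker on each side of the coil, and the vesicle-binding peptide at the carboxyl end. I am confident this will serve as a spacer of about 4.5 nm. When you later compare lengths, keep the linkers identical and match the tether surface density.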